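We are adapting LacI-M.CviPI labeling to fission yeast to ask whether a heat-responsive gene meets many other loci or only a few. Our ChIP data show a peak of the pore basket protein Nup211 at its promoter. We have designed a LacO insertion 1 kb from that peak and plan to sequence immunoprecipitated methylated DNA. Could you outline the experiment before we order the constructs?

The detail that stands out is the 1 kb between your array and a likely pore anchor. In budding yeast, arrays within about 3 kb of such a site reveal several-fold to over tenfold fewer long-range contacts than arrays 6–9 kb out, probably because a short tether limits movement. Your design could therefore answer "only a few" even for a gene with many partners. The rule is untested in fission yeast, so build a check into the experiment.

1. Order at least two constructs. Keep the planned one, and add one 7–9 kb from the peak, looking both ways to ensure that no other pore peak is nearer. An equivalent insertion on the opposite flank helps separate distance from local context.
2. Give each 256 LacO repeats, and prepare a strain with the enzyme alone.
3. Start with roughly two hours of weak induction, using a promoter that responds that quickly. Adjust the dose to maximize methylation near the array relative to the enzyme-only strain, and heat all cultures identically.
4. Sequence replicate pull-downs and sum reads within nucleosome-depleted regions. A contact needs a log2 gain above 0.7 over the control and adjusted P below 0.05. It is long-range if it lies over 30 kb away or on a different chromosome.
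5. Tabulate counts against anchor distance. Similar local labeling with many more distant hits from the offset arrays would indicate a placement effect. Local labeling alone cannot validate any construct.
6. Ask whether partners carry Nup211 more often than nucleosome-depleted regions generally, and check several by targeted 3C. The budding yeast test of pore dependence deletes MLP1 and MLP2, but Nup211 is essential, so you would need conditional depletion.

Describe the gene as having few detectable partners only if the offset arrays also find few.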